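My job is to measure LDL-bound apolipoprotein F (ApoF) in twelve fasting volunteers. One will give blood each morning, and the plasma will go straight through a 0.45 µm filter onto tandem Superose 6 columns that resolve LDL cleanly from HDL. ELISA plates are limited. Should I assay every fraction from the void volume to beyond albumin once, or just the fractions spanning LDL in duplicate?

The obvious worry is spillover from the larger HDL-associated pool of ApoF, but these columns separate the two well.

What makes me hesitate is counting a protein only at its original address. Binding partners can drift apart while a sample waits, and a narrow collection window then misses whatever has moved. Over months at −80°C, ApoF comes off LDL and turns up around 96 kDa. With banked plasma I would need the long profile, so that I could add that peak back.

But the drift requires time in storage, and my samples get none. Fresh plasma has ApoF on LDL and in the 470 kDa HDL-associated complex, with no third peak to recover. Wells spent on late fractions would add nothing to my answer. I will locate LDL by cholesterol and assay the whole of that peak in duplicate.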